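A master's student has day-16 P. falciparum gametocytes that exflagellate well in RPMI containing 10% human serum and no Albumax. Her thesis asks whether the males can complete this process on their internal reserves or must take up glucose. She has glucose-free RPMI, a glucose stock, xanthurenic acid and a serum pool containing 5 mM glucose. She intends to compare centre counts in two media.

Exflagellation counts become erratic without serum, even in plentiful glucose, yet very little serum is needed to steady them.

**1. Why should she use neither 10% serum nor none?**

At 10%, her pool contributes 500 µM glucose, exceeding the roughly 300 µM that saturates exflagellation, so both arms would respond. With none, her positive control could falter, leaving an empty glucose-free slide uninterpretable.

**2. What should she prepare instead?**

She should use 10 µL serum per 10 mL medium, adding 2 g/L glucose to one half. This 0.1% serum contributes 0.001 × 5 mM = 5 µM, whereas half-maximal exflagellation takes about 100 µM. Each medium serves for three brief washes at 37°C and for room-temperature activation with 100 µM xanthurenic acid. At 20 minutes she counts centres, disregarding rounding, which deprived males still manage.

**3. How can she tell that this level suits her cells?**

The evidence is limited to one strain, so she should titrate serum from 10% to zero in at least three independent cultures. A suitable level consistently matches her glucose-containing 10% control when glucose is added and yields no centres otherwise.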